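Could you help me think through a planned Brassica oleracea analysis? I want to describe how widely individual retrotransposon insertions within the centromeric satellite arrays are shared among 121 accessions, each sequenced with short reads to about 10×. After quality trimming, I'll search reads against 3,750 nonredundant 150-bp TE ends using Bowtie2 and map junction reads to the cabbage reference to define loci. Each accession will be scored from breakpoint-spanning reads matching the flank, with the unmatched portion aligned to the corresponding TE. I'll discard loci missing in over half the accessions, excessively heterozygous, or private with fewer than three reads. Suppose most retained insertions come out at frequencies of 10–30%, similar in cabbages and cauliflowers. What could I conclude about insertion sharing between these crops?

I start with what makes junction mapping work: the TE end identifies the element, and the flank gives it a unique address. That holds for many insertions on chromosome arms. Within Brassica centromeric arrays, however, the flank is a satellite monomer of roughly 176 bp, repeated thousands of times and shared among chromosomes. A short junction read tells me that an element sits in satellite, but rarely which copy. The reference may also collapse or omit much of each array.

Could the resulting misalignment be just modest noise? It would be if only a few flanks were ambiguous, but here I expect ambiguity for most targets. If I require unique mapping, those insertions disappear. If I let Bowtie2 choose among equivalent positions, one shared insertion can scatter into several apparently uncommon loci, while independent insertions at similar monomer positions can merge. Absence calls fail too, because uninterrupted monomers elsewhere supply apparently empty sites in every accession, including carriers. Greater depth would not resolve this.

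I then ask whether the filters rescue anything. True carriers will often look heterozygous, with both junction and empty-site reads, or be missing through poor mapping. The filters therefore preferentially remove the insertions of interest, leaving those in array edges, divergent patches or unique islands, along with artefacts. Because both crops share the satellites and pass through the same pipeline, similar frequencies of 10–30% could arise whether their actual insertions are shared or quite different.

So I could not conclude from this result how widely individual insertions within the arrays are shared. I would restrict locus-level claims to demonstrably unique flanks, labelled as an unrepresentative subset, and use the other reads to compare depth-normalised TE–satellite junction abundance by family. The original question needs accurate long-read assemblies from several cabbages and cauliflowers, with insertions matched through their surrounding array structure and unique anchors.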